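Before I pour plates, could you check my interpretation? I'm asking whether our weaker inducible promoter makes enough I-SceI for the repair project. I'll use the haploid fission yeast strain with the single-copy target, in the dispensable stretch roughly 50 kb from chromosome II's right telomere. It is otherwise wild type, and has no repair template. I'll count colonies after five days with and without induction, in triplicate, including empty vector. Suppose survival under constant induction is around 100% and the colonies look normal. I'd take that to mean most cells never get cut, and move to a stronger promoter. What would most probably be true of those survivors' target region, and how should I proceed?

Reading survival as a measure of cutting assumes that a cut usually kills. That is reasonable within an essential stretch of a haploid chromosome, where continued cleavage leaves mainly rare cells with a mutated site. Here, everything between the target and the telomere is dispensable, so a cell can lose that fragment and live, provided it stabilises the end.

Precise rejoining could preserve viability, but it restores the site for another round of cutting. Error-prone joining destroys the site, yet is probably too infrequent to give nearly complete survival. Adding a new telomere directly to nontelomeric DNA is also usually inefficient. However, the absence of a supplied template does not mean that none exists. Fission yeast chromosomes I and II share long, closely similar subtelomeric sequences, and a break in this neighbourhood may be resolved by recombination with another chromosome end. There is also a substantial dispensable buffer before resection reaches essential genes. Five days of growth could conceal the initial arrest, leaving ordinary colonies.

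Induced and empty-vector plates could thus look identical while carrying different chromosomes. The uninduced culture is not a guaranteed uncut reference either, since leaky expression could remove the target before plating.

If survival is near 100%, the more probable expectation is that many survivors were cut and have lost the target, along with the original distal segment, through replacement or rearrangement of the chromosome end. Confidence in the exact repair route is only moderate, but the colony count clearly cannot establish weak cutting.

Keep the present promoter for now. Test induced, uninduced and empty-vector colonies by PCR across the site and at a unique distal sequence, with an internal locus as a positive control. Then measure loss of the intact site by qPCR during the first hours of nuclease expression. A stronger promoter is justified only if the site stays largely intact.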